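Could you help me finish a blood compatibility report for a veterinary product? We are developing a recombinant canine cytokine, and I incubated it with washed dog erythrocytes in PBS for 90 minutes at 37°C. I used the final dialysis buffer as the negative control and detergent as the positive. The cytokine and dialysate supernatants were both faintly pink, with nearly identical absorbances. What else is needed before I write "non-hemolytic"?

Repeat the assay with bovine serum albumin (BSA) in your dialysate as the zero. Match the cytokine's molarity, and add a mass-matched control if their sizes differ greatly. Washed cells can lyse in protein-free dialysate, whereas added protein can shield them, so your cytokine could be reducing that background while causing damage itself. Equal pinkness cannot exclude this.

Run all wells together and calculate percent hemolysis from absorbance as 100 × (A_cytokine − A_BSA) / (A_detergent − A_BSA). Base your claim on that value, and list dialysate separately to show the gap for dog cells.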